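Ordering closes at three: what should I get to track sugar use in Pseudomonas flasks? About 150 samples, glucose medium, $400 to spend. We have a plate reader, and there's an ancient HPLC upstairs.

Order both glucose and gluconate assays for the plate reader. Many Pseudomonas strains oxidise glucose to gluconate, so glucose can vanish while most of its carbon is still in the medium. These prices are rough, so check shipping too.

1. Allow about $250 for an enzymatic D-gluconate kit, such as Megazyme's, and check that your reader and plates handle 340 nm. Avoid the 100-well kits, which won't cover your samples.
2. Allow about $60 for generic glucose oxidase/peroxidase (GOPOD) reagent and a standard. Around 150 mL covers your samples in triplicate. A branded kit at $200 to $280 would break the budget.
3. Get ten clear, flat-bottom 96-well plates for about $40.
4. Spend about $30 on microcentrifuge tubes if you're short.

Spin samples promptly and freeze the supernatants, keeping spare aliquots. For glucose, mix 10 µL of diluted sample with 200 to 300 µL of reagent, incubate as directed, and read at 510 nm. Put standards from 0 to 1 g/L on every plate, and dilute samples into that range.

Calculate consumption from the fall in glucose plus gluconate, in mM, relative to uninoculated medium. If gluconate stays negligible throughout growth, glucose alone will do, provided your strain isn't releasing 2-ketogluconate, which both assays miss. The HPLC is useful for checking a subset for that if it already has a working organic acid column and a UV detector, but I wouldn't spend this budget on it.

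If GOPOD is out of stock, a hexokinase glucose kit works just as well, also at 340 nm. If you can only get a glucose assay today, report glucose disappearance until you can test the spares.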